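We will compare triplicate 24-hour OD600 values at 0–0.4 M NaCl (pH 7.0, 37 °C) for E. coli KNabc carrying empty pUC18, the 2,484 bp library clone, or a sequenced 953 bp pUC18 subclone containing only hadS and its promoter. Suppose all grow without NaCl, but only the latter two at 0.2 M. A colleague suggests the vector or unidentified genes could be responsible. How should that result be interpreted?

Let's put the three strains side by side and see what each comparison removes. KNabc lacks its major sodium/proton antiporters, so it normally fails at 0.2 M NaCl. All three grow without added salt, which tells us the empty-vector strain is viable and its failure is salt dependent.

Could pUC18 supply the tolerance? The backbone, selection marker and host are shared, and the empty vector doesn't rescue. An insert could shift copy number or plasmid burden somewhat, but that would have to turn no growth into growth in an antiporter-deficient host, with two different inserts. That is very unlikely.

Could another gene be responsible? With only the 2,484 bp clone, we would have to take that seriously. But the sequenced 953 bp subclone removes the other candidates, retains only hadS and its promoter, and still rescues. We would need a hidden product within that short fragment to do the work, and nothing here points to one. Likewise, a chance host suppressor would have to arise with both hadS constructs and not with the empty vector.

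So we read the result as showing that hadS is sufficient to restore growth of KNabc at 0.2 M NaCl, pH 7.0 and 37 °C. The existing controls answer both of our colleague's suggestions. Growth alone doesn't tell us whether HadS transports sodium itself or protects the cells another way, but the salt-tolerance conclusion stands.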